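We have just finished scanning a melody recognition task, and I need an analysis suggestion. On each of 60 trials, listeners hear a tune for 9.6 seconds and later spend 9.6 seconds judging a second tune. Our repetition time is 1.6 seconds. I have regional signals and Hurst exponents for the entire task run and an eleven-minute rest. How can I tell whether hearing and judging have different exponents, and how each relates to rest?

Join each phase's sixty onset-locked, six-volume segments in order, and build a matching series from shuffled six-volume pieces of rest. Estimate all three exponents by detrended fluctuation analysis with quadratic detrending, over shared small scales where the log–log plots are straight.

Compare these three region by region, since averaging across the brain hides differences. Don't use your existing exponents as baselines. Splicing itself generally lifts task values close to segmented rest, which could masquerade as a listening effect. This is not established for every design, so measure the shift in yours.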